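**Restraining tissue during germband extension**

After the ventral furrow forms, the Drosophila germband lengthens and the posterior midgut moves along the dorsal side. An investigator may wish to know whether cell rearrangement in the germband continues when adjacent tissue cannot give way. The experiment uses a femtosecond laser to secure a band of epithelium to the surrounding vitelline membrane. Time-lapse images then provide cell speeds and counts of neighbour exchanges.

The durability of such an anchor depends on focal depth. During mesoderm invagination, cauterizing at the epithelium–membrane interface holds tissue throughout the movement. Cauterizing in the apical cytoplasm, a mere 2–5 μm lower, restrains it only until the bond parts, after which motion returns toward normal. Rearrangements counted after an unnoticed release would be wrongly credited to restrained tissue.

This distinction is a working rule with no measured curve of holding times. Germband extension is a later and longer process, so the following procedure needs recalibration for it.

1. **Time the normal movement.** Use untreated embryos to find when the target cells move and in which direction. A pilot that ends before then will make even a weak anchor look sound.
2. **Prepare the beam.** Starting conditions are 1,030 nm, 50 MHz and approximately 200 mW at the filled back aperture of a 1.1 NA water objective. Expose each spot for 40 ms. Ablation, by comparison, uses more power for less time.
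3. **Locate the interface.** Bring the focus to the outermost surface of the cells, as near the membrane as possible, even if a deeper plane looks clearer.
4. **Draw the band.** Readjust the focus as the surface curves, so that no stretch is treated too deeply. A length of 150 μm takes roughly 12–20 seconds.
5. **Observe the entire movement.** Construct a kymograph across every band. Attached cells keep a constant position, while released cells rejoin the flow. Examine all embryos, because tension can also tear tissue from the site.
6. **Restrict the analysis.** Treat a band as immobile only up to its observed detachment. Beyond that, drop the constraint or stop counting.
7. **Troubleshoot depth first.** When bands fail prematurely, return to step 3 before altering the dose.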